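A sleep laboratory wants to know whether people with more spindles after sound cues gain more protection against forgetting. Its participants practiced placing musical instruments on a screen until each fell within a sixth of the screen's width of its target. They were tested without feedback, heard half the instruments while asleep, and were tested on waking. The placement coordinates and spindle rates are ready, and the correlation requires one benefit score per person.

Let s be the studied position. Loose practice leaves a lasting offset b, so, neglecting response noise, the first placement is p1 = s + b. Forgetting adds a displacement d, giving p2 = s + b + d. A sound presumably reactivates s + b, shrinking d while leaving b intact.

The usual forgetting score is |b + d| − |b|. For small displacements, this approximates |d| cos θ, where θ is the angle between the vectors. Sideways forgetting therefore nearly vanishes, and inward forgetting counts as improvement. Adjusting for |b| cannot restore θ, so the spindle correlation inherits the distortion.

Subtracting positions first cancels the offset: |p2 − p1| = |d|. Hence the score to correlate with spindle rate is:

benefit = mean uncued |p2 − p1| − mean cued |p2 − p1|.

This assumes that p1 reflects memory. First exclude baseline errors exceeding the person's mean by two standard deviations, and match conditions on baseline error. Then verify, pooling conditions, that mean |p2 − p1| is below mean |p2 − s| for most people. Failing that, use |p2 − s|.

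Report the accuracy-based correlation too, since the algebra does not guarantee a stronger association.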